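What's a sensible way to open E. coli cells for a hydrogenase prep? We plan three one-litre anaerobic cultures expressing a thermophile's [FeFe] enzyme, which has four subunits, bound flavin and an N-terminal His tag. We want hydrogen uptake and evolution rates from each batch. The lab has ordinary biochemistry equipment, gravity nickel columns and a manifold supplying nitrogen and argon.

Consider how you would recognise a bad choice. Lysis is usually judged by how much protein comes out, but delicate catalytic machinery can fail while the polypeptide remains soluble and purifiable. A method can therefore seem gentle for as long as nobody measures function.

With an air-sensitive enzyme, many people would pick a detergent cocktail because the vessel stays shut. For a complex like yours, though, B-PER lysis can cost well over nine tenths of the uptake activity, and most hydrogen evolution too. All three batches could agree on rates that are far too low. That warning rests on one enzyme, its cause is unresolved, and some single-subunit hydrogenases tolerate detergent.

Make sonication your default, and treat the buffer as part of the method. Resuspend each pellet in 10 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. Saturate the buffers with nitrogen and flush pellets and extracts with argon, which is sufficient protection to get active enzyme.

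Keep the tip submerged and the tube in ice water. At 20% amplitude, try 3–5 minutes of 5-second pulses. That duration is untested, so stop when protein release plateaus. Spin in sealed tubes, load promptly, and check specific activity in extract and eluate. If your resin accepts dithionite, also compare buffers with and without a fresh addition.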